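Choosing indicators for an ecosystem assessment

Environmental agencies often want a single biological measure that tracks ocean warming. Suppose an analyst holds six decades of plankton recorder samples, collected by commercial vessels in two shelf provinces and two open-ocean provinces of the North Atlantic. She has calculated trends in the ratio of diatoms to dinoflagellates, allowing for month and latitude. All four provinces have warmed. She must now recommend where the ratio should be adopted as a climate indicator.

The recommendation depends on whether the sampled water warmed with its province. Regional warming of roughly 0.01–0.02°C per year is small beside the temperature differences along a parallel of latitude. Changing routes can therefore introduce a bias as large as the signal, or larger, which survives adjustment for month and latitude.

Test each province separately.

1. Using one gridded temperature product, assemble the cells and months sampled, binned and weighted as in the plankton analysis. Assemble a second dataset containing every cell and month.
2. Fit temperature = month effect + a × centered latitude + b × year + error to each.
3. Compare the estimates of b and their confidence intervals.

Expect a flat or negative sampled slope in the North Atlantic Drift and sub-Arctic, and closer agreement on the shelves. This expectation rests on limited evidence, so the shelves also need testing.

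Where the slopes diverge, the ratio describes the sampled locations and may partly reflect ships entering different communities. It should not become an indicator of regional warming without further evidence.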